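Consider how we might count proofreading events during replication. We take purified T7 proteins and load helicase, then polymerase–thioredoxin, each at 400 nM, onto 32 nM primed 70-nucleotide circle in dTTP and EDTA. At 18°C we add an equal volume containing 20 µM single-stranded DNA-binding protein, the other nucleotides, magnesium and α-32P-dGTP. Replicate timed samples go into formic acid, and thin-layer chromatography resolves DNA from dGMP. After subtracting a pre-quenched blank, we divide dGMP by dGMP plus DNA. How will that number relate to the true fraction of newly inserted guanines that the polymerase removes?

Let's follow one labelled guanine. Insertion puts its α-phosphate into DNA, where it either stays or leaves as dGMP. Both products come from the same dGTP pool and share a lane, so specific activity and loading really do cancel. Their sum counts all insertions.

What does the pre-quenched blank miss? It removes dGMP already in the tracer, but cannot capture anything enzymes do during the reaction. A contaminating nuclease could therefore masquerade as proofreading. However, it would need to release mononucleotides at a rate comparable to the polymerase's own vigorous exonuclease. The growing 3′ end is largely held by the replisome, the displaced tail is coated with binding protein, and occasional internal cuts leave label in DNA. With well-purified proteins and short times, this should be minor. An exonuclease-deficient polymerase would check for contributions from the other components.

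The helicase is also active only in the live sample and can hydrolyse some dGTP. That gives labelled dGDP, though, which stays out of our ratio provided the TLC separates it from dGMP, as a suitable system will.

So we should get a close estimate of the true fraction of inserted guanines that are removed, with no correction factor. We should use times when both products rise linearly, before nucleotide depletion favours degradation. The number includes correctly paired guanines and repeated insertion and removal at one site, so it counts nucleotides excised and should not be read as a misincorporation rate.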